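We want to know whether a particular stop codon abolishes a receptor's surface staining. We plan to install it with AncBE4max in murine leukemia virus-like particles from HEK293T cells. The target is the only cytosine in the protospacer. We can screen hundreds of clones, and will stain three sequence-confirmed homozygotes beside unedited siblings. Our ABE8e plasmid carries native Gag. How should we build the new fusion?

Bystander editing is the usual concern, but your protospacer offers no second cytosine. More interesting is that the enzyme would share a reading frame with a borrowed carrier, whose coding sequence can hold down production of both. Native Gag can do this to AncBE4max even though the editor expresses well alone, and human codons roughly double its packaging. That misleads anyone who takes percentage editing as a measure of the enzyme.

Your answer, however, comes from clones of known genotype. Poor loading may make them rarer, but you have screening capacity, and a stop codon behaves identically however inefficiently it was installed.

Simply swap AncBE4max into the existing plasmid, retaining the export signals, cleavage site and localization signals. Per 75 cm² flask, transfect 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid, then treat, clone, sequence and stain.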